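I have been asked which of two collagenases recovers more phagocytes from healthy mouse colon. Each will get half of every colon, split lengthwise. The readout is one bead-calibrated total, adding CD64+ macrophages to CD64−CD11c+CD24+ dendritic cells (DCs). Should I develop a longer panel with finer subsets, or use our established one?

Variation between animals would be most people's concern, but each mouse supplies both digests.

I am, though, naming cells by a rule that other lineages may satisfy. That is how a Cre line labelled specific for brown fat can turn out to act in the brain's choroid plexus too. In colon, about 30% of the CD103−CD11b+ DC gate is CD14+, mixing CD26+ DCs with CD26− macrophages that lack CD64. Counting those DCs takes CD14 and CD26 together, since CD64 exclusion keeps the macrophages and CD14 exclusion loses DCs.

For that to mislead me, my answer would have to depend on which name each cell gets. It doesn't, because I add the two categories. Moving a macrophage out of the DC column and into its own leaves the sum unchanged. I'll run the established panel and compare the paired totals.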